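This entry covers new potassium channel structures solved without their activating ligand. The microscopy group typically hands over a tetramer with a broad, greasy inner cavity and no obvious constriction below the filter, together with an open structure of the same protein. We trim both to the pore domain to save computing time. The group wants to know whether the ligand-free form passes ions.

Treat both structures identically.

1. Minimize, then equilibrate for 50 ns with backbone restraints of 1000 kJ/mol/nm², so the cavity fills.
2. **Remove every protein position restraint.** This matters most, because drying can require the inner helices to move inward. Holding them can make a closed pore conduct, even with free side chains.
3. Run at least 200 ns without voltage. Extend until cavity water, opposite-helix Cα distances, side-chain orientations and hinge hydrogen bonds plateau, so you measure a settled state.
4. Guard against artificial collapse by checking that compaction is modest, reproducible, absent from the open control and leaves the tetramer intact. Look for invading lipids, which can dry even open cavities.
5. Run five to ten unrestrained 1 µs replicas at 300 mV in 1 M KCl to collect enough crossings. The field is voltage divided by box height, and current is net charge transferred divided by time.
6. Report the relaxed pore as non-conducting if hydration and current both fall well below the control's. Some water may remain. This does not establish the physiological closed state.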